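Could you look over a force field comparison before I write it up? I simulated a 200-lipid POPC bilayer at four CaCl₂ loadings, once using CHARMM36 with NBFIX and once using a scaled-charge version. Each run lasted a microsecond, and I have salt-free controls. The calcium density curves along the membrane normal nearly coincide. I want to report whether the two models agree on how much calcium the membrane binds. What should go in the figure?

One of your models uses NBFIX, which pushes calcium out of direct contact with lipid oxygens while letting it remain, hydrated, at the same depth. Your curves can therefore coincide even if that model binds far fewer ions. Build the figure from contacts, and keep the profiles as support.

First, select every phosphate and ester carbonyl oxygen. Compute the calcium–oxygen radial distribution function in each model and put the cutoff at its first minimum, about 0.325 nm. Shifting it slightly should barely change your answer.

Next comes the central measurement. In each frame, count the ions whose minimum periodic distance to any selected oxygen is below the cutoff. An ion touching three lipids still counts once. Average over frames and divide by all 200 lipids.

Then estimate each run's bulk concentration as 55.5 M times the calcium-to-water number ratio in the region farthest from the membrane. Equal loadings leave unequal concentrations when binding differs. Plot bound ions per lipid against this value, one point per run, with an experimental isotherm if you have one. Expect charge scaling to fall a little below experiment and NBFIX well below.

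For an independent check, calculate S = ⟨3cos²θ − 1⟩/2 for the headgroup α and β C–H bonds, with θ measured from the membrane normal. The change from your salt-free controls tracks bound charge and can be compared with NMR at matching bulk concentration. Too weak a response points to real underbinding.

Finally, confirm that individual ions bind and leave repeatedly, since stuck ions also give a steady count.

If you later add phosphatidylserine, include its carboxylate oxygens and compare counts and contact durations afresh. NBFIX need not bind less there, and the order parameter check is unreliable for that lipid.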